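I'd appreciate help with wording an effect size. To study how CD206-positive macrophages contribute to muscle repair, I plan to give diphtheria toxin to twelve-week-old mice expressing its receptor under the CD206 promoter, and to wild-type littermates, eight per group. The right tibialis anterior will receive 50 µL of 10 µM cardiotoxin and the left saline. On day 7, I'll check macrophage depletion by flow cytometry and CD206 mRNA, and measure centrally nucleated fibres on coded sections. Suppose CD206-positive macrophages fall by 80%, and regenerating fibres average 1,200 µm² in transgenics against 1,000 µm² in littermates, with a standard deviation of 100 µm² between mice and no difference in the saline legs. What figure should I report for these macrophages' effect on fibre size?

Your comparison is a sound one, because both groups receive toxin and the saline legs argue against a general difference in fibre size. The main question for attribution is whether the toxin kills other CD206-expressing cells, particularly endothelium. CD206 is found on liver sinusoidal and some lymphatic endothelium, but it is not a usual feature of muscle blood capillaries, and macrophages dominate its expression in injured muscle. To explain your result, endothelial loss would have to be substantial and also make fibres larger, whereas vascular damage should impair regeneration. I wouldn't change the interpretation for that.

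The other risk is scaling the effect up to complete depletion. Dividing by 0.8 would give 25%, but that assumes a linear response and that the day 7 count represents the whole week. You have no need for either assumption if you report what you measured.

The difference is 200 µm², or 20% of the littermate mean. With eight mice per group and a standard deviation of 100 µm², its standard error is 50 µm², giving a 95% confidence interval of about 93–307 µm² and a standardised difference of about 2.

I would write: "Depleting CD206-positive macrophages by 80% increased the mean cross-sectional area of regenerating fibres on day 7 by 20% relative to toxin-treated littermates (1,200 versus 1,000 µm²; difference 200 µm², 95% CI 93–307; eight mice per group)." This supports the reading that these cells restrain fibre size at this stage of repair.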